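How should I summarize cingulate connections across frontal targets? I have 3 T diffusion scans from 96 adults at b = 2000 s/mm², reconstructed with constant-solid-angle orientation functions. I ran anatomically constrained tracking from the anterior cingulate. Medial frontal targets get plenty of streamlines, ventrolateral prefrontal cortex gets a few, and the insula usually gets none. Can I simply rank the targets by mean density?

Most people would first add seeds and then rank whatever comes out. Extra seeds sample the same biased orientations, though. Your lateral routes must cross the cingulum, forceps minor and anterior thalamic radiation, whose anterior–posterior signal pulls streamlines away. Macaque tracing supports these connections, so your zeros are suspect.

If the intervening distributions do point mainly anterior–posteriorly, reweight them before ranking:

1. Mask that deep frontal white matter on a template, avoiding the gray–white boundary.
2. Align everyone's voxels and orientations, and sample a few hundred shared directions.
3. Calculate SD(v,d), the standard deviation of amplitude across participants at voxel v and direction d.
4. Inside the mask in native space, set F′(v,d) = F(v,d) / SD(v,d). This crucial division promotes small, consistent lobes.
5. Rerun tracking with identical settings.

Gains should concentrate in the insula and ventrolateral cortex along tracer-supported routes. Equal gains everywhere suggest you only flattened the distributions. Publish both rankings, because the approach lacks human ground truth and has not been tested with multi-tissue constrained spherical deconvolution.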